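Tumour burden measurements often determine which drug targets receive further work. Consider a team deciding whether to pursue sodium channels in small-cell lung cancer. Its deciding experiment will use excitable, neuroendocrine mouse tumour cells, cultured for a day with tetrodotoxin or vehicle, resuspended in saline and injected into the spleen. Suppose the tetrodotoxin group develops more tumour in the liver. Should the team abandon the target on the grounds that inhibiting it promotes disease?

Abandoning the target would blame inhibition for growth that took place after inhibition ended. Resuspension removes the blocker. In such cells, this sequence increases liver burden, yet ongoing block suppresses colony formation. The reason for the increase is unsettled, and the decision does not require knowing it.

The target should be judged on growth during inhibition. Begin with a colony assay in which 1 µM tetrodotoxin is added the day after seeding and retained for 10 days, using non-excitable lines as negative controls. Because the toxin is unsuitable for dosing mice, a practical animal follow-up uses tumour cells expressing luciferase and the inhibitory channel PSAM4-GlyR. Verify that its ligand, uPSEM817 tartrate, silences them, then administer 0.3 mg/kg intraperitoneally on five days each week, starting on day 3. Compare ligand with vehicle in cells with and without the channel. This can slow tumour growth, although seeding and two days a week go untreated.

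The team should record the higher burden as a consequence of transient exposure, and keep the target under consideration until sustained inhibition has been tested.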